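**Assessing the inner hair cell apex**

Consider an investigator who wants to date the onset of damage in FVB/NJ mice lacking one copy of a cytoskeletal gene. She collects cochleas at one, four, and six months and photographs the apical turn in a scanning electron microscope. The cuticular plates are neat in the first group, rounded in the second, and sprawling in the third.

Such a series suggests progressive disease, yet wild-type FVB/NJ mice can pass through the same sequence. Their plates can expand and bear a small knob at about four months, then extend over supporting cells by six. An adult ear that hears well may still be changing shape, and using the youngest group as the standard exaggerates later damage.

Each time point therefore requires its own wild-type reference, matched for background and position along the cochlea. Measure apical area and tally knobs independently, at a constant angle, and let the controls of each age define its normal range.

Where the genotypes overlap, surface images cannot decide the matter. Transmission electron microscopy of radial sections reveals the underlying matrix, which stays dense and uniform in normal aging but may be interrupted or shifted to the cell margin in disease. Report the earliest age at which mutants differ from their contemporaries.

The wild-type pattern rests on limited material from one colony, and its cause and exact onset are unknown. Confirm it locally, and do not extend it to outer hair cells or other strains.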